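Dear student,

Inside the yeast vacuole, enzymes snip a fluorescent tag off proteins sent there for recycling, and researchers use the snipped fraction to measure that traffic. DTT increases traffic from the endoplasmic reticulum, but probably inhibits the snipping as well. Cargo can then arrive and go uncounted. Any assay that borrows a step from the cell is exposed to whatever the treatment does to that step.

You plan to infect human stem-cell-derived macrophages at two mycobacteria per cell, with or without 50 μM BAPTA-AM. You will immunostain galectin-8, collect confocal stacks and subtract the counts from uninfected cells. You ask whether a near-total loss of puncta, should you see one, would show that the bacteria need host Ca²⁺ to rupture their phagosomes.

Your assay borrows a step too. Rupture is the event, like the cargo's arrival, and galectin-8 recruitment is the snip that makes it visible. If the chelator stops recruitment, ruptures go uncounted, and you would assign to the bacteria a requirement that belongs to your marker. Subtracting background cannot bring those ruptures back.

The yeast explanation remains unproven, but the interference in your cells is known. Galectin-8 recruitment can itself need local Ca²⁺ leakage, and BAPTA-AM can extinguish it while damage stays the same or grows. Please stain galectin-3 in the same cells, since it still reaches damaged membranes under chelation. Find its puncta independently, and compare their increase over uninfected cells between arms. It prefers large lesions, so add a preloaded dextran release assay for small ones, or if both galectins fall. Keep your galectin-8 counts in a separate panel, labelled as the cell's response to injury.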